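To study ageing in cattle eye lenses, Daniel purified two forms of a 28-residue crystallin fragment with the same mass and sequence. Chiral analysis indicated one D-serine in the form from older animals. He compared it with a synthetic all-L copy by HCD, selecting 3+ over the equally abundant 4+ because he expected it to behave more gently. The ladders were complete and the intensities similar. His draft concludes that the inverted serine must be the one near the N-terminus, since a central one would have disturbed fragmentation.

The conclusion is unsupported. Terminal sites can indeed be silent, but so can central ones when the precursor charge is unsuitable. A lower charge can lose the site information while giving complete ladders.

Daniel should synthesise a central D-serine epimer and compare it with the all-L copy at both charges before using more lens material. The higher charge is only a starting guess, because the supporting evidence comes from a single unrelated peptide.

For each comparison, he should acquire about twenty spectra per sample, starting at 20% normalised collision energy. After matching b and y ions within 10 ppm, with charges kept separate, he should divide intensities by their matched total. He should then subtract reference from sample for each doubly charged y ion and run t-tests, checking that independent references agree.

Using whichever charge reveals the known site, he can test the lens peptide. Its strongest significant increase, at y(n), suggests residue 28 − n or its predecessor, within about three residues. Another flat profile would still not prove an N-terminal site.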